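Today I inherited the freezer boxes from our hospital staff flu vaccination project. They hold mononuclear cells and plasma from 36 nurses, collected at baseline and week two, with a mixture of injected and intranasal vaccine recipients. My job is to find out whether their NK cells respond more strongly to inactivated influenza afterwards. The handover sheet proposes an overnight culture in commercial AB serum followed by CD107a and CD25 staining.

What would drive those markers? Commercial adult serum brings its own anti-influenza IgG, so both would start high and hardly budge. I really have two questions.

Have the cells changed? I'll split one serum lot, deplete half over protein G, and compare antigen-induced IFN-γ across visits in each half, separating nurses by cytomegalovirus serostatus.

Have the antibodies changed? I'll put each nurse's earlier and later plasma on the same baseline cells and read CD107a by vaccine type. Injection may increase it, but published findings conflict, so I must verify the direction here.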